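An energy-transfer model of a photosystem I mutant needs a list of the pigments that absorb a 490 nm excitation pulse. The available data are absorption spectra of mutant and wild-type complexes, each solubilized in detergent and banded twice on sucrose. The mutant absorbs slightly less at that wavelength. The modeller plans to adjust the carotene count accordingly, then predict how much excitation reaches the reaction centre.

Pass both preparations through another gentle sucrose gradient before changing that count. Absorbances add, so each spectrum, baseline-corrected and scaled by chlorophyll count over 550–750 nm area, is S = I + L, where I represents integral pigments and L loose carotenoid. Mutant minus wild type is therefore D = ΔI + ΔL, and one subtraction cannot separate the terms. Gentle repurification reduces L while preserving I. Overlay D from before and after, checking that the red region stays constant, and repeat if the 350–520 nm signal only shrinks. Only persistent differences, once confirmed, belong in the model.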